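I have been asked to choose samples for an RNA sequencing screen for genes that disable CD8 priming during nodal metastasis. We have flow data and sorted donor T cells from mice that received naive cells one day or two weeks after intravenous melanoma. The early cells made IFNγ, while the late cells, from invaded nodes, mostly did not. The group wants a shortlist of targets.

Most people would contrast early with late, but I could end up ranking genes induced by injection debris. Established lung melanoma can activate CD8 cells without making them IFNγ producers, even when it is stable and nodes are uninvolved.

I therefore need transfers a week after seeding, including a nonprogressing, noninvasive line, with nodes PCR-negative for tumor through harvest. Since this pattern varies across labs, I will first verify CD69 induction at 24 hours and poor IFNγ at five days. Those samples become my uninvaded reference, and day 1 becomes only a positive control.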